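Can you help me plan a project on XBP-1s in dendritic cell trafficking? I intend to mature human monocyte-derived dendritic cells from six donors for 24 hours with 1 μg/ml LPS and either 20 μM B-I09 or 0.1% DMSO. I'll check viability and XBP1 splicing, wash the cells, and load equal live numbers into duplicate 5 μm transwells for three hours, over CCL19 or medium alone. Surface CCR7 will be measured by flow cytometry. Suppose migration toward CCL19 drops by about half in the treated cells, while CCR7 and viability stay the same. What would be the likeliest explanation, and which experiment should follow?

With equal live input and unchanged surface CCR7, I am looking at something after receptor expression: either signalling from CCR7 or the ability to deform and crawl through a 5 μm pore. The medium-only wells may help separate these, although basal migration could be too low to show a fall.

I wonder whether B-I09 might also block IRE1α kinase signalling to JNK. That would require substantial inhibition of a separate domain, whereas this compound's reactive aldehyde targets a lysine in the ribonuclease site. Inhibitors of this class generally spare the kinase, and LPS activates JNK through TLR4 independently of IRE1α, so I consider that unlikely.

A closer alternative is that blocking the ribonuclease also stops IRE1-dependent RNA decay. The splicing assay cannot separate these outputs, but I would rank decay second because it is usually more prominent under strong, sustained ER stress.

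Provided splicing falls, my likeliest explanation is that loss of XBP-1s during maturation impairs motility or signalling downstream of CCR7. I would next restore XBP-1s by mRNA electroporation in drug-treated cells, against a control mRNA, and repeat the transwells with both CCL19 and CXCL12. Rescue would tie the defect to XBP-1s. Reduced migration to both chemokines would suggest shared migration machinery, while a CCL19-only defect would point to CCR7 signalling.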